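A hasty analyst would label one compound in beer from mouldy malt as coumaroylserotonin, a familiar plant product, because the mass matches. It is actually an isomer, with the same atoms differently arranged, as its fragments and a spiked standard reveal.

Likewise, an antibody fragment purified from cattle plasma can leave a sizing column as one tidy peak that also holds cattle antibody light chains. A high-resolution gel exposes them. Both measurements rest on a property that two substances share, and the expected substance gets the credit.

**Exercise**

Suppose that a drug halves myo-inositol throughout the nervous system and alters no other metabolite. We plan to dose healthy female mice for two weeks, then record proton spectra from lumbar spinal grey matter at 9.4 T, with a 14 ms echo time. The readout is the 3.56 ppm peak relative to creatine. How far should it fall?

**Solution**

The readout identifies a molecule by one position on an axis, so anything else at that position is counted too. Chemical shift corresponds to the mass or column size above, and the unexpected occupant is glycine, a neurotransmitter abundant in this tissue. Its signal lies about 15 Hz from myo-inositol's, with linewidths above 20 Hz. Since glycine stays constant, the peak will fall by considerably less than half, and the drug will look weaker than it is.

Glycine appears to dominate this peak in lumbar grey matter, which is also why a rise in autoimmune cord inflammation doesn't establish gliosis. A living cord can't be run on a gel, so separate the signals by fitting. Include both metabolites in a sequence-matched basis set, and fit out to 4.2 ppm to capture myo-inositol's 4.06 ppm resonance. Accept Cramér-Rao bounds up to about 15%. If most myo-inositol estimates fail, report the drug's effect on it as undetermined.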